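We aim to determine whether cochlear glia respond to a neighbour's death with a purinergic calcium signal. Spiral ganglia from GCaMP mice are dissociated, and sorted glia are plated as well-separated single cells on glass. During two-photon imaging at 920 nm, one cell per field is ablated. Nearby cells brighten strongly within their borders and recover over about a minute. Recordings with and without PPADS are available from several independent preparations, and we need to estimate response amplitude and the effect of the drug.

We will analyse these recordings as ordinary GCaMP calcium signals. Indicator-independent brightening is a concern in excised cochlear epithelium, where injury can produce a dim, diffuse, minute-long signal that PPADS reduces. It is attributed, on limited evidence, to shrinking supporting cells changing the tissue's optics, and it calls for identically ablated indicator-negative tissue. Our cells are isolated glia on glass, with no epithelium in or around the light path. That source is absent, so an indicator-negative ablation series is unnecessary.

1. We will outline each surviving cell on the resting image and record its distance from the lesion. The ablated cell, and any cell that detaches or leaves focus, will be excluded.

2. We will subtract the signal from a nearby area of bare glass in every frame.

3. F₀ will be each cell's mean over the 30 seconds preceding ablation, and traces will be expressed as (F − F₀)/F₀.

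4. A cell will count as responding if it rises more than three baseline standard deviations and subsequently falls. We will record peak amplitude, latency and duration for each cell, because averaging can obscure staggered or repeated transients.

5. We will compare control and PPADS fields within each preparation, using the same range of distances and only fields ablated once. Where control recordings always came first, we will check successive drug-free fields for rundown.

6. Responding fraction and mean peak amplitude will be summarised per preparation, which is the unit of replication. We will report paired differences with confidence intervals.

Responses meeting these criteria will be reported as damage-evoked calcium transients. A consistent reduction in PPADS, beyond any rundown, will be taken as support for a purinergic contribution.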